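A protein purified from E. coli can arrive already phosphorylated on serine or threonine, and owe much of its activity to that phosphate, even though it has no kinase domain. The Arabidopsis ubiquitin ligase SINA2 reacts strongly with an anti-phospho-Ser/Thr antibody before any kinase is added. The phosphate it carries accounts for much of that signal and supports its activity in vitro: lambda phosphatase sharply reduces both, and its partner kinase CDKG1 substantially restores them. The bacterium's own Ser/Thr kinases are the likely source. If you treat such a preparation as your unphosphorylated control, you will wrongly conclude that its starting activity owes nothing to phosphorylation. Be alert whenever a "no kinase" sample gives a phospho-signal or is already active.

The remedy is to compare as-purified, dephosphorylated and rephosphorylated protein. These conditions are workable:

1. Dialyze the protein against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT. Reserve an as-purified portion.
2. Treat another portion with lambda phosphatase in its reaction buffer for two hours at 30 °C, alongside a mock sample without enzyme. Remove or inhibit the phosphatase before continuing.
3. Incubate some of the dephosphorylated protein with your kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Include a tag-only or kinase-dead control.
4. Compare equal amounts of all samples by phospho-Ser/Thr blot, tag blot and activity assay. For a ubiquitin ligase, check that the kinase is not itself ubiquitinated. If signal and activity fall with phosphatase and return with kinase, phosphorylation supports the activity. Before claiming a strict requirement, try mutating candidate sites.

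Existing phosphate does not necessarily hide a kinase's effect. The as-purified ligase still gains activity when its kinase is added, and pretreatment is not known to detect such a gain better. What the phosphatase reveals is how much the starting activity relies on phosphate. This behavior is established for one protein in vitro, so check other bacterially expressed proteins before calling them unphosphorylated or their activity independent of phosphorylation. If phosphatase lowers signal or activity relative to the mock, use dephosphorylated protein as your baseline.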